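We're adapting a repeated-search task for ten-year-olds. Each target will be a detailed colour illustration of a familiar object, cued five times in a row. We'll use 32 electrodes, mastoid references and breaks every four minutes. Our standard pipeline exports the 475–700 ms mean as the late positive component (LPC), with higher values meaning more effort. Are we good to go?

Best answer: Your pipeline fixes what "higher" means before anyone has seen the waveform. With new participants and materials that is risky, because less negative also counts as higher.

In adults viewing object photographs, that interval can hold a frontocentral negative slow wave that dwindles with repetition. The reason is unknown, so I can only suspect the same of children viewing illustrations. If so, your output would say that they work harder as they learn.

Add a step to identify the wave. Collapse over repetitions, examine Fz, Cz and Pz, and map the interval. Positive and centroparietal supports an LPC. Negative and frontocentral supports a slow wave, in which case use the signed Cz mean and interpret increases as a weakening response. Score the N2 and N400 separately, checking the adult windows (200–250 and 350–450 ms) against your collapsed waveforms, since children's components often come later.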